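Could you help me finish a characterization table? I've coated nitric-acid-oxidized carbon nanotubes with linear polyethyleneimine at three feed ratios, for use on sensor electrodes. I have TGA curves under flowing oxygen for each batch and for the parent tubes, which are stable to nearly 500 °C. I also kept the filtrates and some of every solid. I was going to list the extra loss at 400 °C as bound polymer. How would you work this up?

I would fill that column from nitrogen analysis and cite the curves only as a sign that coating occurred. Your parent tubes' stability may not carry over once they are coated, because tubes and polyamine appear to combust together. The extra loss could thus overstate loading by a factor of two or three.

First, rinse the solids until free polymer and residual nitric acid are gone, since both contribute nitrogen, and dry them well. Next, order replicate CHN measurements for each batch, the parent tubes and the very polyethyleneimine you used. For every batch whose nitrogen is convincingly above the parent's, enter 100 × (N_batch − N_parent)/(N_polymer − N_parent) as polymer wt%. The remainder is nanotubes. Add a footnote that this treats bound and neat polymer as identical in composition.

Support for the combustion explanation is indirect and covers few materials, so use your filtrates as a cross-check. Polymer fed minus polymer recovered, washings included, should match the nitrogen result. If both fall well below the TGA estimate, your tubes are probably burning early.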